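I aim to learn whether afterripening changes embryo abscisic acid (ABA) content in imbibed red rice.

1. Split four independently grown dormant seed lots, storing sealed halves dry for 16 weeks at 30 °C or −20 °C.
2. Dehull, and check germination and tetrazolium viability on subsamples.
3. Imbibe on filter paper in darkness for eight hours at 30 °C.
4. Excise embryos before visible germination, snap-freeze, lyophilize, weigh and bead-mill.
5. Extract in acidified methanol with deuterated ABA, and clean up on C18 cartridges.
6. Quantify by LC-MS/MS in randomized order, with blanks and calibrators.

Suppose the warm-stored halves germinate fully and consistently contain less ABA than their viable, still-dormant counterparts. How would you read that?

A lower ABA content could simply follow from germination, so the sampling time matters. Dehulled, afterripened rice at 30 °C generally needs roughly 12 to 24 hours or more to show emergence. Eight hours should allow the embryo to hydrate and begin metabolizing ABA while preceding growth, and you will excise before visible germination. The two groups may already differ metabolically, but that is part of the effect you want to measure.

Dilution is another candidate, but lyophilizing removes differences in water content. Respiration and reserve transfer over eight hours should change embryo dry mass by a few percent at most, as a rough estimate, which could not explain a substantial drop. Some ABA may leak into the paper, but both groups are treated alike, so greater leakage after afterripening would be a route to a real difference.

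Analytically, embryos weighing roughly half a milligram to a milligram, with tens to hundreds of nanograms of ABA per gram, would each supply tens of picograms or so. A modest pool should comfortably exceed ordinary LC-MS/MS limits without overloading a C18 cartridge. Deuterated ABA added at extraction corrects for recovery and ion suppression, and randomized order handles drift.

The storage comparison also holds up. Sealing limits moisture changes, and freezing dry seed largely arrests afterripening. Excessive drying could have stalled the warm halves, or excess moisture aged them, but full germination argues against both. Likewise, the viability result makes freezing injury an unlikely reason for the cold halves failing to germinate.

I would read the result as good evidence that afterripening lowers embryo ABA content at eight hours of imbibition, relative to cold-stored dormant seed, and I would go ahead as planned. I am fairly confident that the risk of an artefact is small. The result leaves open whether the difference arose during storage or imbibition, and whether it causes the loss of dormancy.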